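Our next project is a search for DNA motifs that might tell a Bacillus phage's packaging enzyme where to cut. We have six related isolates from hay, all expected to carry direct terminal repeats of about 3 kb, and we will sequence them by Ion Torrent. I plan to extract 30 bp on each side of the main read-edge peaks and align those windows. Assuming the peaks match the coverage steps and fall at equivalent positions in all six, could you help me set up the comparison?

Establish the physical ends by run-off Sanger sequencing before you extract any windows. In Ion Torrent libraries of Bacillus phages with long direct terminal repeats, the main read-edge peak can lie about 75 bp inside the true end, even when it matches the coverage step and recurs across isolates. The repeat then looks too short, and a window extending 30 bp each way misses the terminus entirely. Because your phages are related, the wrong windows could still align convincingly.

1. For each isolate, check that reads bridge the contig ends. Find the block of roughly double coverage formed by the collapsed repeat copies.
2. Pair the boundaries of that block with the strongest 5′ and 3′ read edges to obtain two candidates.
3. Design outward-facing primers within the repeat, starting 150–250 bp from each candidate. Isolates can share a primer wherever its binding site is identical.
4. Run the Sanger reactions directly on each isolate's virion DNA, so that the result is independent of the library. Do both ends, since one can be accurate while the other is displaced.
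5. Locate the point where the signal drops by about half and Taq adds an untemplated A. The last base before that A is the terminus. Keep the added A out of your motif sequences.
6. Check each trace for both signs. If neither is present, walk further out with another primer, or list that end as unresolved and omit it from the comparison.
7. Recalculate each repeat length from its two confirmed ends and update the annotations.

Then return to the circularly arranged assemblies, which contain sequence on both sides of each repeat boundary. Extract 30 bp on either side of every confirmed boundary, put the windows in the same genome orientation, and run the motif search separately on the left-end and right-end sets.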